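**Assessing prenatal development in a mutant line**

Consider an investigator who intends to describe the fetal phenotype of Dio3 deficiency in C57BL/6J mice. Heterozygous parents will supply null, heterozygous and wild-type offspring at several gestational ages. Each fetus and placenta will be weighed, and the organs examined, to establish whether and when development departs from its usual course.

A control can reveal only those abnormalities that it does not share. In this intercross, wild-type fetuses share the mutants' low body weight and heavy placentas at embryonic days 13.5–14.5. Some also have palate and heart defects, though these are more frequent and severe in nulls. Agreement among littermates is therefore no proof of normal development.

The remedy is to accompany every collection with litters from two wild-type parents. These matings must run concurrently and use breeders from the same colony, of comparable age and parity, or the control cross may itself introduce a difference.

The analysis then has four groups, with wild types divided by parentage and never pooled. Comparisons inside a litter measure the effect of fetal genotype. Comparisons of litter means between crosses expose changes common to the whole intercross, whose cause remains unsettled. Defects are scored in all four groups.

Each age needs its own analysis, because the fetal weight difference changes direction by day 18.5. Describe development as normal only after checking it against offspring of wild-type parents at that age.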